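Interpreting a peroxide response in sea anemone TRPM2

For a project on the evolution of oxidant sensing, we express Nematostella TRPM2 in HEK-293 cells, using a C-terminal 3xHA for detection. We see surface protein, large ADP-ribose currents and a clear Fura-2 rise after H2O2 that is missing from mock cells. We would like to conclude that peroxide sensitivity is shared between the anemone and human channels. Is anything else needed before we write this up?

Your tag may have created that response. Wild-type anemone TRPM2 does not respond to H2O2, but a C-terminal triple HA makes it responsive while preserving ADP-ribose currents. This channel gates without its NUDT9H domain, which appears instead to degrade ADP-ribose. Disturbing the domain could therefore let the agonist accumulate. Neither mock cells nor healthy currents would expose this.

Make an untagged version and another with a stop codon directly behind the first HA copy. Test both alongside your present construct and mock cells. Image H2O2 responses, and measure ADP-ribose current density (peak current over capacitance) using identical pipette solutions. A peroxide response that shrinks with one copy and disappears without the tag is an artifact. Shortening may not remove it entirely, so base the evolutionary claim on the untagged channel.

Check any human comparator as well. There the same tag acts in the opposite direction, nearly eliminating H2O2 responses and sharply lowering currents despite surface expression. One copy followed by a stop largely repairs that, although you should verify it against untagged human TRPM2.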